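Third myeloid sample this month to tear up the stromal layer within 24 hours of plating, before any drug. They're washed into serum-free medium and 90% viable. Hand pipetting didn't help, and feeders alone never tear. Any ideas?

I'd first try adding the blasts in stroma-conditioned medium. Leukemia cells in fresh serum-free medium can detach healthy stroma within a day, and myeloid samples may be more prone. The mechanism is unknown.

Rinse a spare, 70% confluent feeder dish with PBS and give it your serum-free medium for three days. Seed assay feeders in fresh serum-free medium a day before the blasts. Collect and centrifuge the conditioned medium, suspend the blasts in it straight away, and add one volume to two already in the well. It won't save every layer, but use it routinely if it helps with your feeders.

Other possibilities are proteases with no serum to inhibit them (especially in monocytic or granulocyte-rich samples), too many blasts exhausting the medium, or overconfluent stroma contracting and peeling.

On one plate, compare your usual condition with stroma-conditioned medium, 2 to 5% FBS, a quarter of the blast number, and feeders given only 24-hour supernatant from the blasts. Include feeders alone with identical washes and serum-free medium, if your controls haven't had those.

Tearing with blast supernatant, prevented by serum, points to proteases. Keep the lowest serum concentration that works, or try alpha-1 antitrypsin at around 0.5 mg/mL to stay serum-free. Yellow medium and rescue at lower density suggest overload, so seed fewer cells. If tearing needs the cells present and the sheet rolls up from its edges, plate feeders at 70 to 80% confluence on fibronectin or collagen.

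Check a cytospin too, and remove mature granulocytes over Ficoll if they're plentiful. For samples that still strip the layer, go feeder-free in stroma-conditioned medium with SCF, FLT3 ligand and IL-3 at about 20 ng/mL each, analyzing those results separately.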